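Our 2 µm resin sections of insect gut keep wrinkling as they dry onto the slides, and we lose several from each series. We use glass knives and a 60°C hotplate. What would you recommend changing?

I'd first give the sections more water and more time to flatten, because wrinkles usually get trapped when the drop dries before the resin has relaxed. Float a few at a time on a generous drop of distilled water, around 100 to 200 µl, and cover the slide with a Petri dish lid, propped slightly open, so it dries over several minutes.

If they are epoxy and still wrinkle, try 70 to 80°C, staying below the point where bubbles form. You can also stretch them while floating by holding a chloroform or xylene swab just above them in a fume hood. For glycol methacrylate, spread them on room temperature water before warming. Once dry, leave them on the hotplate for 15 to 30 minutes, using clean, charged or subbed slides so they survive staining.

Watch a few under the stereomicroscope. If they already look compressed at the knife, move to a fresh edge, cut more slowly and try 1 µm. Trimming away excess empty resin also helps, since it expands differently from tissue.

Folds confined to the lumen or cuticular lining suggest poor infiltration. For future blocks, open the gut or cut shorter pieces and extend infiltration overnight or longer. For long series, a histo diamond knife is worth borrowing, as gut contents blunt glass quickly.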